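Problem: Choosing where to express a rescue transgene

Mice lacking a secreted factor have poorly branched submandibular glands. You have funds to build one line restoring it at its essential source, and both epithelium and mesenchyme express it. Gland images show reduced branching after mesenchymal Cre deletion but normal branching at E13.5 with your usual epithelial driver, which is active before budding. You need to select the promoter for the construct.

Settle the epithelial result before choosing. The mesenchymal defect does not exclude a second requirement, and the epithelial cross is informative only if it removed the gene. Efficiency depends on the particular driver and allele, and residual producers can supply surrounding cells. A trusted early driver may thus give normal glands where a later driver gives abnormal ones. You could end up restoring only one of two necessary sources.

1. Measure loss in epithelium during branching, using sorted cells or an in situ probe within the floxed exon. A Cre reporter cannot substitute for this.
2. Convert the deleted allele fraction, p, into a range of null cells, from max(0, 2p − 1) to p. At p = 0.8, 20–40% of cells retain a working copy. If deletion is incomplete, consider flox/null animals.
3. Repeat with an independent epithelial driver, accepting later onset, and include Cre-only controls. This and the direct measurement matter most for your decision.
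4. Take your endpoints from the global knockout, including angles and normalized spacing of identified branches.
5. Score several stages and give the fraction of embryos affected. Concentrate on branches formed after each driver becomes active, since the first ones may be spared.
6. If the crosses disagree, compare deletion efficiency and expression domains. In particular, exclude mesenchymal deletion by the new driver.

If epithelial deletion disturbs branching, plan for both sources. If glands remain normal after timely, near-complete loss, preferably with both drivers, a mesenchymal promoter is the reasonable choice.

Meanwhile, the project record should read: "No branching defect was detected in the epithelial Cre; flox/flox genotype at E13.5. Deletion may be incomplete, so the epithelium may still need the gene." Not every lab finds such discrepancies, so let measurements in your own glands decide.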